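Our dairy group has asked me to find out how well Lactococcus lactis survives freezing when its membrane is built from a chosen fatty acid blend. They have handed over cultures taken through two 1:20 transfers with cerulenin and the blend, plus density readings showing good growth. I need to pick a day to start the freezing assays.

I cannot pick one from growth readings. The 400-fold dilution accounts for old chains but ignores continuing synthesis. Bacillus subtilis can require five to eight such transfers for clearance and adaptation, although that is only a tentative guide for Lactococcus. I will keep transferring, run methyl esters by GC/MS every time, and compare them with untreated cells. Freezing starts when native chains that cannot come from our blend fall below our agreed limit. Each transfer also gets a companion tube with cerulenin and no fatty acids, where growth means the inhibitor has failed.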